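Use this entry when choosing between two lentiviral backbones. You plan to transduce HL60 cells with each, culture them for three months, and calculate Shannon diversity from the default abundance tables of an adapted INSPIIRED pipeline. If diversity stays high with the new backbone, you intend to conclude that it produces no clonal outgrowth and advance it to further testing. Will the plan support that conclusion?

Before calculating diversity, refilter the alignments at 95%, 80% and no identity cutoff, and examine sites that surge. The default table alone cannot support your conclusion. Its 95% filter can nearly remove a dominant site, and shear-length counting can understate large clones. Both inflate diversity.

Stability across cutoffs is not enough, so also compare pipelines and counting methods, and test known mixtures. If the top sites hold, use your table. If they shift, recalculate diversity from full IS-Seq, including its libraries, counting large clones by unique molecular identifiers or raw reads.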